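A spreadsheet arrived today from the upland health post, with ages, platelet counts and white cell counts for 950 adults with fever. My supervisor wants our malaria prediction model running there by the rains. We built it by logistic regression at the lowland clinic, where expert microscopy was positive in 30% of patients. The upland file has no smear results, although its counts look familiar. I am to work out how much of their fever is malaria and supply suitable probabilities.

My first impulse is to let expectation-maximisation find the malaria fraction by repeatedly rescaling and averaging the predictions. What would I be assuming? Infected adults would have to have the same predictor distributions in both places, and so would uninfected adults. But upland patients may arrive later, or have other fevers that lower platelets. The algorithm would read that as malaria and reinforce the mistake on each pass. Inverting the confusion matrix has the same weakness, and resampling would only show me the scatter around a biased answer.

So the real job is getting slides read. Here is my order of work.

First, I'll drop anyone outside our training ages, since changing the baseline risk cannot rescue bad ranking.

Second, with no representative laboratory register available, I'll request expert microscopy on every eligible arrival until we reach n = 3.84π(1 − π)/d². Here π is prevalence and d is the 95% margin. Guessing 0.3 and wanting 0.05, I need 323 people. Scores must play no part in who gets a smear.

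Third, while slides accumulate, I'll pencil in the average raw prediction, remembering that it tends towards our 30% and could be far out either way. I'll label the probabilities uncalibrated and see whether low and high prevalences lead to different decisions.

Fourth, I'll turn each prediction p into q through logit(q) = logit(p) + logit(π) − logit(0.30), with logit meaning the natural log of the odds.

Fifth, I'll use a further batch of smeared patients to compare deviance and calibration curves with and without the correction. Persistent miscalibration means re-estimating intercept and slope on logit(p), or rebuilding the model. I know this approach from dengue and can't assume it carries over.

Sixth, I'll set the action threshold with the upland staff, using their confirmed patients. Once the rains start, π will need measuring again.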